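When testing a zinc-uptake mutant against calprotectin, it is natural to keep both manganese and zinc scarce. In Chelex-treated RPMI, this hides the defect of Acinetobacter baumannii ΔznuB: wildtype and mutant both grow poorly, even without calprotectin. With 25 µM manganese and no added zinc, the mutant is more sensitive than wildtype to human calprotectin.

Calprotectin inhibits growth by binding metal and withholds both manganese and zinc. The mutant falls behind because it copes poorly with zinc shortage. Why manganese exposes this isn't established. It may relieve a manganese shortage that holds wildtype back, or it may worsen the mutant's defect by blocking a backup route for zinc.

Use this setup, and start from it in similar systems:

1. Supplement Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄.
2. Mix four parts medium with one part calprotectin in buffer (20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol, 3 mM CaCl₂), covering final concentrations of 0–400 µg/mL. Add manganese to a final 25 µM, and add no zinc.
3. Dilute overnight cultures 1:20 into Chelex-treated RPMI without added metals for one hour, then 1:50 into the wells.
4. Run controls with neither metal, 25 µM zinc alone, and both. At 100 µg/mL calprotectin, manganese alone separates the strains most clearly, while zinc protects both.
5. Inspect the raw curves, then normalize growth at 10–12 hours to the same strain and medium without calprotectin.

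Don't assume that the size of the gap reflects zinc uptake alone. The zinc chelator TPEN, at 20–25 µM in LB, works as a confirmation without added manganese. Adding 50 µM zinc fully rescues the mutant there, and complementation nearly does.

The manganese recipe holds for ΔznuB in strain ATCC 17978, but isn't established for other strains, species, genes or manganese doses. Extra manganese is also not always needed. In 50% RPMI that is not Chelex-treated, a znuB transposon mutant shows its defect at 40 µg/mL calprotectin with no added metals.

Results differ between labs, so check the effect in your own strains and medium using the controls above. Check that manganese opens a gap that zinc closes, and that it doesn't lower the mutant's growth in wells lacking calprotectin.

In Chelex-treated medium, run the main calprotectin series with 25 µM manganese and no added zinc, rather than keeping both metals scarce.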